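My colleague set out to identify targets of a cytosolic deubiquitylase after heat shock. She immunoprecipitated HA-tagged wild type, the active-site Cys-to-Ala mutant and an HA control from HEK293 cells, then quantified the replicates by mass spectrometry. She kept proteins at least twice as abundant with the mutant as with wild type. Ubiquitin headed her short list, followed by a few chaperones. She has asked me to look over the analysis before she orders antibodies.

The selection should be redone before she buys anything. It assumes that every substrate prefers the mutant, yet this substitution can abolish binding to a substrate that wild type captures. The likely reason is that free ubiquitin stays in the disabled site and obstructs it. Ubiquitin heading her list fits that possibility, although its peptides could also come from trapped conjugates.

The most valuable fix needs no new samples. She should compare wild type with the HA control, using twofold enrichment and 5% FDR to begin with, and merge those hits with a separate mutant-versus-HA list. Bait-normalised log2(mutant/wild type) then becomes an annotation. Proteins seen consistently with wild type and never with the mutant must survive.

Obstruction by ubiquitin has little direct support and cannot be assumed for her enzyme. She should blot leftover eluate without running 8–17 kDa off the gel. A high smear would fit trapping, whereas prominent mutant-only mono- or di-ubiquitin would favour ordering antibodies against the wild-type-only group. Endogenous immunoprecipitation and a cleavage assay should follow.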